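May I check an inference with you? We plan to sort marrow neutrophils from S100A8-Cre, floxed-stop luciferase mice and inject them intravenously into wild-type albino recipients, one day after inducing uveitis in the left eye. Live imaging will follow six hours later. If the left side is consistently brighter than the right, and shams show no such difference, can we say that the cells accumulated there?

Reading a reporter through intact tissue raises the question of what else is shining. Light from bystander cells can overwhelm a local signal. That may be why S100A8-Cre reporter mice themselves show poor contrast between eyes, and why LysM-Cre is preferred for imaging their own infiltrate.

Such interference requires luciferase in the surrounding tissue, however, and your recipients are wild type. Their skin has no reporter to express, so the bioluminescence must come from what you injected.

You can therefore conclude that donor cells accumulated preferentially in or around the inflamed eye. Keep your S100A8-Cre donors, image ten minutes after luciferin, and compare equal regions over the two eyes as planned, reporting the difference as a relative signal from the transferred cells.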